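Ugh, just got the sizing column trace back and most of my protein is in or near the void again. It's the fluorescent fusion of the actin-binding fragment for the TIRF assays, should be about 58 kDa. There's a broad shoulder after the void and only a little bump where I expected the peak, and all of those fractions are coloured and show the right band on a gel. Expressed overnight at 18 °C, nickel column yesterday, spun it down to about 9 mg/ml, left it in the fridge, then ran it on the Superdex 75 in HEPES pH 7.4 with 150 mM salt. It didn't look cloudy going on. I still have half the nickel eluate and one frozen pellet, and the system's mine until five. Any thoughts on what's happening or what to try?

My best bet is soluble aggregation from concentrating to 9 mg/ml and leaving it overnight, presumably in imidazole. That needn't look cloudy, and colour only shows that the fluorescent part folded. However, Superdex 75 resolves only up to about 70 kDa, so a healthy 116 kDa dimer or an elongated monomer would also run near the void.

Today, spin the remaining eluate at top speed for 10 minutes in the cold and inject some without concentrating it. Use a Superdex 200 if you can borrow one, in HEPES with 300 to 500 mM salt, 5% glycerol and 1 mM TCEP or DTT. Then run an old void fraction for comparison. On a 24 ml column, allow about an hour each, plus equilibration.

- If the eluate runs well but the old fraction stays in the void, handling is the likely cause. Purify the pellet through both columns in one day, stay around 1 to 2 mg/ml and snap-freeze aliquots.
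- If you get a discrete larger species on the 200, check the fluorescent protein. DsRed is tetrameric, and TurboRFP and dTomato are dimeric, so swap those for mEGFP or mScarlet-I. A coiled coil in the fragment could also explain it, and mass photometry or SEC-MALS would distinguish shape from oligomerization.
- If reductant rescues the old fraction, suspect disulfides. Confirm on a gel with and without DTT, and keep reductant in throughout.
- If the void has an A260/A280 above about 1, it contains nucleic acid. Add nuclease at lysis and a 1 M salt wash on the nickel column.

If everything is still in the void on the 200, save the pellet and revisit the fragment boundaries or add a cleavable MBP tag.

Keep that little bump, because TIRF usually needs only nanomolar protein and you may already have enough. Spin it at 100,000 g for 15 minutes before use, and avoid the shoulder, since oligomers can bundle actin artificially.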